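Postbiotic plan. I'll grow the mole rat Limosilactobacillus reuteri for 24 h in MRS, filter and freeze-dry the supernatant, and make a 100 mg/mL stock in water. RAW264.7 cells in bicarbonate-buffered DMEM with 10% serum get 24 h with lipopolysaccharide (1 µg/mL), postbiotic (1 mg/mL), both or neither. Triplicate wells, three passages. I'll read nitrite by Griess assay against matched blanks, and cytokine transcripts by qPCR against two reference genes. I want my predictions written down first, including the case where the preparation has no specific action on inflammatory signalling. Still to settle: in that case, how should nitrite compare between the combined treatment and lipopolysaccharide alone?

Lipopolysaccharide induces nitric oxide synthase through TLR4, and nitrite accumulates in the medium over the following hours. The Griess reading therefore reflects both how strongly each cell is induced and how many cells are working. Killing macrophages would lower it without any action on signalling, so could this dose do that?

Spent MRS contains roughly 40 to 50 mg of solids per mL, making 1 mg/mL equivalent to about 2% supernatant. That brings in roughly 2 to 3 mM lactate and 1 to 2 mM acetate, which macrophages tolerate readily. Standard DMEM has 44 mM bicarbonate, ample to absorb the acid. The added solutes shift osmolality by only a few percent, and the stock adds just 1% water. Freeze-drying removes most of the ethanol, and appreciable reuterin production needs glycerol, which standard MRS lacks. Nothing here approaches a dose likely to kill a meaningful share of the cells, and the matched blanks take care of the broth's colour.

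Bacterial fragments in the filtrate may raise nitrite somewhat in the postbiotic-only wells, but 1 µg/mL lipopolysaccharide is already a near-maximal stimulus, so they should add little on top.

With no specific action, I predict that nitrite in the combined treatment will be about the same as with lipopolysaccharide alone, within the variation between passages, and that both will be far above untreated cells. Normalized cytokine transcripts should follow the same pattern.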